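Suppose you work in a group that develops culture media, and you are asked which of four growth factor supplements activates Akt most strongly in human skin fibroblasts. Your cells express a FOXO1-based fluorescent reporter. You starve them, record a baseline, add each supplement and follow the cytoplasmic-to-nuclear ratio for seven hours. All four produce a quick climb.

Your instinct is probably to rank the peaks, but those may include export that Akt never caused. MCF10A cells given EGF plus insulin show such a transient for about an hour, even under Akt blockade. Fibroblasts may differ, so find their boundary yourself. Repeat each supplement after pretreatment with vehicle and, separately, two different Akt inhibitors. At every time point, divide the inhibited median rise by the vehicle median rise. Choose a common window where all those fractions remain near zero, and rank supplements by their baseline-corrected medians there.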